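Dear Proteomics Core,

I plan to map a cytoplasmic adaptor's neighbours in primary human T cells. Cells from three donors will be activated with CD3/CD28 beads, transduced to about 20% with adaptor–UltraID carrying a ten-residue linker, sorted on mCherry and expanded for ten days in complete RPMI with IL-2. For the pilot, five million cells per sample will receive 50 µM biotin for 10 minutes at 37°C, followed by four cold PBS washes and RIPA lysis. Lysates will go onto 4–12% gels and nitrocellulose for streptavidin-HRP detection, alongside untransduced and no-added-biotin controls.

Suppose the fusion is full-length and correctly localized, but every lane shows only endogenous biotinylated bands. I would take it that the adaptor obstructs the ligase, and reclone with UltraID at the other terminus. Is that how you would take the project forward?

Streptavidin-HRP reports all protein-bound biotin, and the endogenous carboxylases have accumulated theirs over days. Their bands show that transfer and detection worked, but they do not show that the blot could detect ten minutes of labelling spread across many neighbours. Neither of your controls establishes what a working ligase would look like in these cells.

That matters because transduction to about 20% leaves most positive cells with a single integration. Sorting removes untransduced cells but does not ensure abundant fusion, and primary T cells have little cytoplasm. UltraID is fast, yet a pulse sufficient in a strongly expressing cell line could fall below detection here, particularly as biotin must first enter the cells. A full-length, correctly localized and fully active fusion could therefore give exactly your result, and so could the recloned version.

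Other explanations seem weaker. Cold washes and RIPA will not remove covalently attached biotin, and a cytoplasmic adaptor should be extracted well. Biotin starvation is unlikely because standard RPMI contains roughly 0.8 µM. That supply could support labelling during expansion and narrow the difference between your pulsed and unpulsed samples, but it would produce extra bands relative to untransduced cells. Their absence suggests little total activity, without distinguishing scarce enzyme from impaired enzyme.

Obstruction remains possible, although the linker makes it less compelling. A ligase merely screened from its neighbours would usually still label itself or the attached adaptor, so seeing no band at the fusion's size does not specifically implicate the terminus.

I would hold off recloning, as I am fairly sure it risks treating a sensitivity problem as a structural one. Repeat the pilot with two additions: a biotin time course of ten minutes, one hour and several hours, and cytoplasmic UltraID without the adaptor at comparable expression. If the fusion labels with longer exposure, keep it and use the shortest adequate pulse. Move the ligase only if the control labels while the fusion stays blank.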